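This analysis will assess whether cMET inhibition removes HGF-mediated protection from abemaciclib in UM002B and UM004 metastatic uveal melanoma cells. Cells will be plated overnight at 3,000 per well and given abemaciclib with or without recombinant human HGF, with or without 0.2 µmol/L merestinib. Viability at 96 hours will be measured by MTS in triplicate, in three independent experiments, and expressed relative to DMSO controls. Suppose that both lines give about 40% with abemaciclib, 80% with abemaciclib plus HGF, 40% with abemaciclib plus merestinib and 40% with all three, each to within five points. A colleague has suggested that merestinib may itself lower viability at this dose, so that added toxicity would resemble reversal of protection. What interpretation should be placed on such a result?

I'll start with the colleague's suggestion, because the design tests it. To bring 80% down to 40% through independent toxicity, merestinib would have to halve the signal. It should then also bring abemaciclib alone from 40% to about 20%. Instead that value stays at 40%, and a five-point margin cannot hide such a loss. A purely cytostatic effect could be masked if abemaciclib had already stopped all division, but merestinib would then need to cause near-complete arrest by an unrelated route in both lines. That is a less likely explanation than blocking HGF's receptor at a dose suited to doing so, and merestinib-only wells would readily check it.

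Next I wonder whether MTS suits these cells. It stands in for cell number on the assumption that each cell reduces about the same amount of dye, as in uniformly growing cultures. Cells arrested by CDK4/6 inhibition can keep enlarging and remain metabolically active, so MTS may understate the arrest, and HGF could add some signal per cell. To account for the whole rescue, though, HGF would have to double the output of already arrested cells without increasing their number. A partial contribution is more plausible, which would affect the size of the rescue but leave its sensitivity to merestinib intact. I would use cell counts or EdU before claiming specifically that division resumes.

I would interpret the result as merestinib essentially abolishing HGF-mediated protection from abemaciclib in both lines. HGF adds about 40 points without merestinib and none with it, while merestinib has no detectable added effect in the absence of HGF. Simple added toxicity does not fit that pattern. Merestinib does inhibit other kinases, but since the effect removed is driven by cMET's own ligand, cMET inhibition is the likeliest explanation.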